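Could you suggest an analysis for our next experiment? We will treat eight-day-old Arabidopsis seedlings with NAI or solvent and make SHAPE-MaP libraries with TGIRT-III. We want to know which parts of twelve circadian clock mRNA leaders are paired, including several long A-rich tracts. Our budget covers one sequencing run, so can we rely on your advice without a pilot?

Expect adenine's mutation rate to rise least in this setup, although it usually responds strongly in SHAPE. Quiet A-rich tracts therefore need not be paired.

The checks need no pilot. Before normalizing, plot treated and solvent rates for each base. If adenine lags, compare bases at known unpaired, accessible rRNA sites, and repeat your leader comparisons without adenines.

You cannot count on the gap's size or on any correction, because evidence is limited and the cause unknown. Go ahead with sequencing, but count quiet adenines toward pairing only if your unpaired adenines respond.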